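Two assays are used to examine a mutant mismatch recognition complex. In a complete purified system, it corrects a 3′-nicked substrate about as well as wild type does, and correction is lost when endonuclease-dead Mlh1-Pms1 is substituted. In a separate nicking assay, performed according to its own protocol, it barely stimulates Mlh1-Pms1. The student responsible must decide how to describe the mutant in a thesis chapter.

**1. What should be checked before purifying the protein again?**

Check the total salt in both assays. At each stage, add up concentration times volume for all ingredients, storage buffers included, and divide by the reaction volume. An activation defect can be invisible at 100 mM KCl and severe at 140 mM, so differing recipes could explain the conflict.

**2. Does the dead-endonuclease control prove that activation is normal?**

No. It proves that repair needs active Mlh1-Pms1. That remains true when low salt lets a defective mutant perform like wild type.

**3. Which experiment would settle the description?**

Raise salt in the repair assay and lower it in the nicking assay, so that both cover 100 and 140 mM with wild type alongside. Compute (mutant − background)/(wild type − background) over at least three experiments. If repair falls and nicking recovers, describe a salt-sensitive activation defect. These concentrations rest on little evidence, so verify that wild type tolerates the upper one and reduce it if necessary. Even a pass at both needs confirmation in cells.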